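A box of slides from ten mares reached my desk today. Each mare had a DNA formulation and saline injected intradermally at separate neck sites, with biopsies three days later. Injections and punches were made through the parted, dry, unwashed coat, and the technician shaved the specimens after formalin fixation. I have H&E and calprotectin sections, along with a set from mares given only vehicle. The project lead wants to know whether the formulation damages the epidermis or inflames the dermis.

Can I treat the controls as an ordinary baseline? I would doubt it if these necks had been shaved and scrubbed with antiseptic a few days before sampling. Horse skin handled that way can look recovered while remaining ulcerated under the microscope, and a treatment effect can get lost in that damage.

Here, though, nobody scrubbed the mares, and the razor touched only fixed tissue. Fixed tissue cannot mount an inflammatory response. That source of background ulceration is absent, so the usual comparison with saline will do.

I will have the labels covered, then grade the epidermis and the papillary and reticular dermis individually. For calprotectin, I will take the mean number of positive myeloid cells in five random fields from each dermal layer, leaving out epidermis and hair sheaths because they stain too. After decoding, I will pair each mare's treated and saline sites, and use the vehicle-only mares to check for a systemic rise in counts. Extra ulceration at treated sites will count against the formulation. If the epidermis is intact throughout, I will report no damage detected at this dose and time.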